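Mouse researchers tend to assume that equal training makes a fair test. Yet after earlier sessions on a rotating rod, clumsy mutants can balance as long as normal animals, possibly because practice helps them more. A real difference disappears.

Similarly, cells under mild, lasting stress can show ordinary levels of stress markers, possibly through adaptation. A strong drug control offers little assurance, since it shows only that large responses register. In each case, past exposure may flatten the measurement in a way that a standard safeguard would miss.

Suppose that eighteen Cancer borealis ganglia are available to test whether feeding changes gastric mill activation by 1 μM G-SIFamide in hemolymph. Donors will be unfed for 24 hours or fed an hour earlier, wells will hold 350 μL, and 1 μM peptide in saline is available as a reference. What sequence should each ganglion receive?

Any sequence containing both treatments tests the second on experienced tissue, which may respond less. Here, one exposure in hemolymph suppresses gastric mill activation for hours, by an unknown mechanism. Counterbalancing, like equal training, leaves the difference understated. Recovery checks, like the drug control, answer the wrong question: pyloric acceleration survives, and the saline reference rarely evokes the rhythm anyway.

Randomize nine ganglia to each feeding state. Give saline and then the reference, which does not detectably desensitize, for 15 minutes each. Wash for 60–90 minutes. Apply the assigned hemolymph alone and then once with peptide, again for 15 minutes each. Compare between ganglia, identifying the rhythm by inferior cardiac neuron bursts of at least one second rather than by lateral and dorsal gastric alternation.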